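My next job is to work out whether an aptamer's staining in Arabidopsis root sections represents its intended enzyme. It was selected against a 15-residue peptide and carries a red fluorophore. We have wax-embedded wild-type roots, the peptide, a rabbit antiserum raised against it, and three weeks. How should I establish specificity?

Blocking with the serum is tempting, but I'd be asking one binder to vouch for another that was picked by different rules. Each may recognise its own corner of the target, in which case neither hinders the other.

This peptide could hold two epitopes, with the rabbit covering just one. That can happen with anti-peptide sera, though I don't know that it does with ours. I could end up rejecting true root staining.

So I won't read a failed block as off-target binding. I'll obtain recombinant enzyme and premix a 50-fold molar excess with 250 nM aptamer, looking for staining to fall while an unrelated aptamer's is spared. If serum leaves the signal standing, I'll also capture its antibodies on protein A, add 3 µM peptide to half, wash, and apply 1 µM aptamer. Higher qPCR recovery with peptide, absent on pre-immune beads, would support a site that the antibodies leave free.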